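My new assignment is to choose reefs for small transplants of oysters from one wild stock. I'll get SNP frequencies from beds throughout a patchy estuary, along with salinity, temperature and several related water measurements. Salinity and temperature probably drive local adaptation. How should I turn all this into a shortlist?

In complex simulated landscapes, fitting drivers jointly with correlated proxies weakens genomic offset, sometimes below plain environmental distance. I should watch for that here, although the remedy is unproven with real data or missing drivers. I'll fit one latent factor mixed model per variable, bind the coefficients into B, and calculate dᵀBᵀBd/L for L SNPs and identically scaled source-to-reef differences d. Comparing this with a matched joint fit reveals only whether the choice matters. If the rankings consistently agree, I'll keep the joint fit. Otherwise, with my drivers unconfirmed, I'll shortlist reefs that score low both ways.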